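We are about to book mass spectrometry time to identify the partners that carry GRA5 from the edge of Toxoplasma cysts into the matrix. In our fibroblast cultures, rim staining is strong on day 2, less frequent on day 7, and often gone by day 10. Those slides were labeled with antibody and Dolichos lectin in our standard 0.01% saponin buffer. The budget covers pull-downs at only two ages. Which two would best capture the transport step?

Postpone the booking and stain fresh fixed cultures using one 10-minute exposure to 0.01% saponin, with every later solution detergent-free. Older cysts lose GRA5 more readily in saponin-containing buffers, so your transport step may be happening during staining. Brief exposure leaves the wall lectin-negative on days 1 to 3, so at each age also stain sister coverslips in continuous 0.01% saponin and in 0.2% Triton X-100. Choose harvests bracketing the loss only if it also occurs after brief exposure. If those rims persist, your images give no departure time to target.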